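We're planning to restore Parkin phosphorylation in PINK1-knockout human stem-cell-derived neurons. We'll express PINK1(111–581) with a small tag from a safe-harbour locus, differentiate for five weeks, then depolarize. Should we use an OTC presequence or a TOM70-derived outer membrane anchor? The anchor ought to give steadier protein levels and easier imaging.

Both advantages you list concern seeing the protein in place. Appearances overstate rescue when success depends on a later, unseen event. In fly sperm development, actin cones can progress along a bundle quite normally while failing to give each sperm its own membrane.

Your bright mitochondria could be equally deceptive, leaving you with "rescued" neurons that still behave as knockouts.

In cultured cells, OPA3-anchored PINK1 can reach high levels with no detectable phosphorylation of Parkin or ubiquitin, even when depolarized. Bypassing the TOM import channel is the probable reason. For your anchor and neurons this is only a suspicion, particularly as others report Parkin recruitment by anchored fusions.

I'd take the OTC presequence, which delivers through TOM, and preserve the predicted activating helix from Ile111. Check it in a small neuronal batch beside wild type, inactive D384A and, if affordable, the anchored version. Start with three hours of 10 µM CCCP against vehicle, and commit only once phospho-Ser65 ubiquitin and Parkin appear.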